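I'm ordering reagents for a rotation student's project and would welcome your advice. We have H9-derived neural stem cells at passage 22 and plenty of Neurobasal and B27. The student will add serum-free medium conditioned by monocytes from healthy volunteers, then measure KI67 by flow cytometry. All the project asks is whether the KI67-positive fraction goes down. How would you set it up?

What you have will do. I would suggest KnockOut DMEM/F-12 and cells below passage 10 if you were scoring differentiation, since Neurobasal can leave DCX and A2B5 flat and older cells can lack the A2B5 response. But your student is measuring only KI67. In the line where those problems are known, it falls in both bases and still falls at passages 20–30.

Apply 5%, 12.5% and 25% conditioned medium with matched, incubated cell-free controls, replace 80% on day 4, and harvest on day 8. Use your existing cells and Neurobasal/B27.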